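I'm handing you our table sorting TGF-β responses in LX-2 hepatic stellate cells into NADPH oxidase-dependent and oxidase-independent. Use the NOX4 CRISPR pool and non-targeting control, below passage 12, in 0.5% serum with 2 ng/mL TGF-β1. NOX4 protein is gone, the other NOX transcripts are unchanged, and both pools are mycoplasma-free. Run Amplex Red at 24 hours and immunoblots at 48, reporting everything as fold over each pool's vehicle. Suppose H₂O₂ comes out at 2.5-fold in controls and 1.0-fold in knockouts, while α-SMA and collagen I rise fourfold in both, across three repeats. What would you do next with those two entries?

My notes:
Two entries to place, and the table's heading is NADPH oxidase, while the perturbation is NOX4. Before deciding whether that gap matters, I should ask whether the knockout is good enough. A CRISPR pool can contain unedited cells, but with the protein gone and the peroxide rise abolished, a few escapers could hardly supply a full fourfold response. Compensatory induction of another isoform also looks unlikely, given the unchanged transcripts.

Normalisation could hide something. LX-2 cells are partly activated on plastic, so knockouts might start lower and finish lower while keeping the same fold change. That would point to a role for NOX4 in basal expression, although TGF-β would still be inducing both proteins without it. The existing blots can show me that, and it doesn't settle the classification.

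What I can't dismiss is that unchanged transcripts also mean the other oxidases are still available. Stellate cells can express NOX1 and NOX2, which are switched on by assembly with Rac and cytosolic subunits, with no new transcription required. Does the flat Amplex Red result exclude them? It measures peroxide reaching the medium at 24 hours, when induced NOX4 should dominate. A burst during the first hour, or a local signal consumed by peroxiredoxins, could help launch the fibrotic programme and never register. And 1.0-fold only means no increase over vehicle, so basal oxidase activity could continue throughout.

I'll therefore enter α-SMA and collagen I as "induction NOX4-independent under these conditions; other oxidases untested" and keep both out of the oxidase-independent column for now. I'm confident of that narrow reading, while a contribution from NOX1 or NOX2 remains only a possibility. Next I'll repeat the same stimulation in a verified p22phox knockout, which disables NOX1 through NOX4 together. Lost induction would support oxidase dependence, and preserved induction would exclude those four. My one precaution is to look at NOX5 and DUOX expression in our transcript data before moving either entry, since those enzymes work without p22phox.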